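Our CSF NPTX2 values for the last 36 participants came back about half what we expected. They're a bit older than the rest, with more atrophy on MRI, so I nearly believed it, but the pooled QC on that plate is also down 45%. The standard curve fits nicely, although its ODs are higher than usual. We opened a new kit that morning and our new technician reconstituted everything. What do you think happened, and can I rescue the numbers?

My best bet is that the standard was made about 1.8 times too concentrated, probably by reconstitution in too little liquid or a first dilution error. That gives higher ODs and a lovely curve, but makes everything else read low. Age and atrophy can't change your pooled QC.

Compare the QC's raw ODs with earlier plates:

- If they are similar, suspect the standard. Ask the technician to talk through the volumes used, and check the vial label, since the amount can change between lots.
- If the preparation was correct, the new lot may be calibrated differently. Run old and new standards side by side.
- If they are clearly lower, check whether the samples and QC were overdiluted.

The numbers are probably recoverable. If you can document the error, refit using the true standard concentrations, then confirm that the QC passes and the samples fall within range. Verify this by rerunning 8 to 10 samples spanning the range with fresh standard, the suspect standard if any remains, and the QC.

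Otherwise, rerun all 36, which fit on one plate in duplicate. Include a few earlier samples to bridge the lots. If CSF is scarce, a consistent ratio in the rerun subset can justify a correction factor. Avoid scaling by the QC alone, because any error would be confounded with this group's age and atrophy.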